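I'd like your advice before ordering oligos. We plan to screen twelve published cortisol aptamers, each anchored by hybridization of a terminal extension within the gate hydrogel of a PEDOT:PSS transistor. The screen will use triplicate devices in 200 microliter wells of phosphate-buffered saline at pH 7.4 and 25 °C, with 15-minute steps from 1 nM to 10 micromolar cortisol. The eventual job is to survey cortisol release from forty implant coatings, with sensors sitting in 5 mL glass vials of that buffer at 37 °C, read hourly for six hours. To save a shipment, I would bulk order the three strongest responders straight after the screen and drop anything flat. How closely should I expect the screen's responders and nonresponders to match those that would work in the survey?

The match depends on which differences between screen and survey can change an aptamer's response. Buffer, hydrogel and extension are shared, so interference from them should appear in both. Cortisol is reasonably stable for six hours at neutral pH, and major loss to glass is unlikely. Depletion in small wells or slow equilibration could blunt the lowest steps, but would hardly flatten a curve extending to 10 micromolar.

Temperature is harder to dismiss. The signal presumably requires cortisol to change the aptamer's conformation, and short stems can be only marginally stable. A strong responder at 25 °C might be too unfolded to bind at 37 °C. Conversely, an aptamer that is already folded at 25 °C might bind with little movement and look flat, yet switch well when warmer. The screen could therefore mislead in both directions, with perfectly consistent triplicates.

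The anchor is a related risk. A long, GC-rich duplex should hold, but a marginal one could release aptamer over six warm hours, with little rebinding from 5 mL. The resulting drift could resemble or mask cortisol release.

Partial agreement is the reasonable expectation. Sequences that do not bind cortisol will fail in both settings, but confidence that the same three would lead is low, and the stated facts cannot support a percentage.

The best plan is to order all twelve at small scale and run the screen at 37 °C in covered, prewarmed wells, dropping nothing on the basis of 25 °C data. Before the bulk order, hold the three leaders in cortisol-free survey vials at 37 °C for six hours, reading hourly, then confirm that a cortisol spike still gives the expected response. This adds about a day and no shipment.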